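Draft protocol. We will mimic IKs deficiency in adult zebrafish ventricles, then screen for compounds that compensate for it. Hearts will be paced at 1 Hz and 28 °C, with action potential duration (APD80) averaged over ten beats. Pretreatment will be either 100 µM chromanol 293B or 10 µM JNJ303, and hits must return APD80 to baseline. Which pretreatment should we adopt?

Comments. The model is defined by what an inhibitor is supposed to remove. When an inhibitor alters another contributor to the outcome, that contribution takes the target's name. Honey researchers meet this with catalase, which destroys peroxide but also weakens a second antibacterial component, making peroxide look more important than it is.

Here, a long action potential could pass for IKs deficiency, and your hits might merely undo an unrelated drug action. JNJ303 carries that risk. It prolongs APD80 by about 16%, but its IC50 on zebrafish Kv7.1/KCNE1 is above 100 µM, so the prolongation probably arises elsewhere. Validate the model before screening:

1. Adopt chromanol, which blocks the fish channel. Expect only about 10% prolongation at 10 minutes, and use time-matched controls to check that it lasts long enough to screen against.
2. Record at baseline and at 10, 20 and 30 minutes. Confirm that APD80 − APD25 increases, since JNJ303's delay arises early and leaves this interval without detectable change.
3. In separate hearts, block IKr with 10 µM E4031 for 30 minutes, then add chromanol without washing out. Proceed if prolongation grows, to roughly 20%. JNJ303 shows no such gain.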